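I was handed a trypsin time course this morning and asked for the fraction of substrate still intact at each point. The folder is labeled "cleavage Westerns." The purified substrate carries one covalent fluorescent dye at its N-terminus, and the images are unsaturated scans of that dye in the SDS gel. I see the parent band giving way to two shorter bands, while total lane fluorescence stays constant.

Do I need a separate response factor for each band? I would check that if an antibody produced the signal, since fragments can blot very differently while sharing an intact epitope. These scans, however, read the dye directly in the gel. Each original molecule contributes one label, and the steady total supports counting it equally before and after cutting.

Ordinary band fractions will do. I will subtract background, divide the parent intensity by the sum of all three bands, and plot that fraction against time.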